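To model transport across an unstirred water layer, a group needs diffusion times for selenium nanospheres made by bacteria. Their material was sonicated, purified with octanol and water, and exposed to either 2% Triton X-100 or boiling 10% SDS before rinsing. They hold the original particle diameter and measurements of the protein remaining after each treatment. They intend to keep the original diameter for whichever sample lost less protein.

Crossing a distance L takes roughly t = L²/(2D), and D = kT/(3πηd), where kT is thermal energy and η is viscosity. Time therefore scales with the moving object's hydrodynamic diameter d, including any clustering.

Protein retention cannot supply d. Triton spares more of the lipid-rich cap than boiling SDS, yet may cluster particles more. After SDS, diameter inexplicably ranges from unchanged to steadily increasing with cap loss.

Since laboratories report differing outcomes, compare both samples with untreated particles. Assay cap lipid, protein and carbohydrate, and measure d separately in water. Check electron micrographs, and avoid calculating a single time when polydispersity is high.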